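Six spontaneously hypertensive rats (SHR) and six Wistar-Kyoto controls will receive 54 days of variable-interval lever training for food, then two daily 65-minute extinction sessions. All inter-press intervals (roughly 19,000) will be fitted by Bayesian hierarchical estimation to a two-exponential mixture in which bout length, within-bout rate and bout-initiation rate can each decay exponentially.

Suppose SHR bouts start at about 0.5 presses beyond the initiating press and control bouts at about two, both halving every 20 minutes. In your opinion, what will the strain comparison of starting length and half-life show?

The main thing I would check is whether the SHR supply enough within-bout intervals to estimate a decay. At 0.5 extra presses per bout, a third of their intervals are initially within bouts, falling to 20% at 20 minutes and 11% at 40 minutes. The corresponding control figures are 67%, 50% and 33%.

Your 19,000 intervals average about 1,600 per rat, and extinction concentrates them early, when bouts are longest. Even if the SHR contribute somewhat fewer, each should provide a few hundred within-bout intervals, spread over a couple of half-lives. As a rough estimate, that gives individual half-lives to within 20 to 30%, with better precision for the strain. The prior would begin to dominate if each rat supplied only a few dozen, which is far from your likely position. Sparser information should mainly widen the SHR interval without creating a credible difference.

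The mixture could also confuse short pauses between bouts with presses within them. That would matter if the two rates were similar, but within-bout pressing is usually many times faster than bout initiation on variable-interval schedules. Your model also lets both rates decay separately, so general slowing need not be mistaken for shortening bouts.

I expect a clear strain difference in starting length, about 0.5 versus two extra presses, or 1.5 versus three total presses. I expect no credible difference in half-life, with both estimates near 20 minutes and probably a wider interval for SHR. Make sure that the decay applies to the extra presses, and report the interval on the half-life ratio, since six rats per strain cannot exclude a modest difference.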